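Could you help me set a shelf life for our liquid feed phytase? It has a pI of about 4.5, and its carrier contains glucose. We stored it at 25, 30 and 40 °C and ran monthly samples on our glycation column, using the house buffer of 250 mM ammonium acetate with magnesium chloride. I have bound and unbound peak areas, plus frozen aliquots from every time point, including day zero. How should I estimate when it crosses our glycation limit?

Recheck the percentages before fitting them. On a boronate column, that much salt can retain an unglycated acidic protein, making your product appear to expire early. Subtracting day zero is unreliable because the background may change with storage.

1. Clean up day-zero and aged aliquots by size exclusion.
2. Load both in magnesium-free 100 mM ammonium acetate, pH 8.6. Try concentrations on either side, and keep the one with the least day-zero binding that still replicates well.
3. Elute with 400 mM sorbitol in that buffer, confirming that more releases nothing extra. Incomplete elution would make shelf life look too long.
4. Obtain intact masses for both fractions, since this recipe comes from a single enzyme. Little glycated phytase (+162 Da per glucose) should escape. Look also for unglycated degradation products in the bound peak.
5. Rerun the series and calculate bound / (bound + unbound) from blank-corrected areas at 280 nm, reporting day zero too.

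Then fit these apparent fractions against time at each temperature. At your intended storage temperature, find where the upper confidence bound reaches your limit.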